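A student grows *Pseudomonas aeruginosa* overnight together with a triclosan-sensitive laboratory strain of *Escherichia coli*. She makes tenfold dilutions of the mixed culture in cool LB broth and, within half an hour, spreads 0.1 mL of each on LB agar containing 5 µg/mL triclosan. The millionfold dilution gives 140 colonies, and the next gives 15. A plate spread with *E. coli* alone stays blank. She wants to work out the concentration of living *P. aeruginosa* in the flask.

The usual approach is to multiply colonies by the dilution factor and divide by the volume plated. Its weakness is the assumption that living cells form colonies on the chosen agar. Following the cells from flask to plate shows whether that matters here.

1. Let the flask contain N viable colony-forming units (CFU) of *P. aeruginosa* per mL.
2. Diluting by a factor D leaves N ÷ D per mL.
3. Spreading V mL delivers N × V ÷ D to the plate.
4. If a fraction r of these grow on the selective agar, the expected count is C = r × N × V ÷ D.
5. Rearranging gives N = C × D ÷ (V × r). The usual formula sets r to one.

That assumption can fail when the cells spend about 30 minutes in phosphate-buffered saline (PBS) before reaching LB-triclosan agar. Although the species is normally resistant, a quarter to three quarters of the cells may then fail to form colonies while remaining viable. Because r varies with strain and apparently with plating density, no fixed correction works. The remedy in that case is to use LB throughout processing, or to select on Vogel–Bonner minimal agar without triclosan.

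This student's cells were grown and then diluted in LB broth. They never met PBS, and this dose of triclosan alone does not measurably lower their count. She can take r as one and finish normally.

6. The blank *E. coli* plate supports attributing the colonies to *P. aeruginosa*.
7. The fall from 140 to 15 is about tenfold, as the dilution predicts.
8. Using the plate with more colonies, N = 140 × 10⁶ ÷ 0.1 = 1.4 × 10⁹ CFU/mL.

She should report that figure without any correction or change of medium.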